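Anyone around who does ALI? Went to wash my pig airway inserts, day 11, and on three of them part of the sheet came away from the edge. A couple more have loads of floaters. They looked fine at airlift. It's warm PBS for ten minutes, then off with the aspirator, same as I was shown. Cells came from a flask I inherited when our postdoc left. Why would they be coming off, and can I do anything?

My best bet is that the inherited cells have been expanded too long, particularly at ambient oxygen, or left overconfluent. Such cells often make a convincing monolayer, then shed during differentiation, and the wash just finishes the job. Five affected inserts makes me suspect more than handling, though I can't be sure without the flask's history.

- Look up the passage number, growth medium and incubator oxygen, or message the postdoc. Around 30 feeder-free passages in serum and Y-27632 at ambient oxygen would fit, even if the flask looks healthy. Large flat cells, widespread thinning or falling TEER also point to the cells. The fix is an early vial, ideally P2 to P4, or a fresh isolation. If you need long expansion, try 2% oxygen from the start, then differentiate at ambient oxygen with Y-27632 still present. Lowering oxygen now is unlikely to rescue these inserts.

- The aspirator is next likeliest, particularly if a healthy-looking sheet peels where the tip goes. Ten minutes in warm PBS is normal, but check the bottle, because PBS without calcium and magnesium loosens junctions. Use PBS with both, run it down the wall and remove it with a P200.

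- Poor coating or a feeding problem could also do it, especially if young cells fail too. Use freshly collagen-coated inserts and fresh, fully supplemented ALI medium every two days, checking for bubbles under the membrane.

For now, skip washes for a few days, keep feeding from below, then wash gently once a week. Lifted sheets won't reattach, so drop those three from barrier experiments. The two with floaters may be fine if the layer underneath is continuous and the top stays free of medium overnight, since some shedding is normal. Photograph them today, because holes that spread without washing point away from your technique.

Next run, seed early cells beside the inherited ones with the same coating and medium, and leave a couple of each unwashed. If only the inherited cells fail, replace them. If only washed inserts fail, it's the wash, and if everything fails, change the coating and medium.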